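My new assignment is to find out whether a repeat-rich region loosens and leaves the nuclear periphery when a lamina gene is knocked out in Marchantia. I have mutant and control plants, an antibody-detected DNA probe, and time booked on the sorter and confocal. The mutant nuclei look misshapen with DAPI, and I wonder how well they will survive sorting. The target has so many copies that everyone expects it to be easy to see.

My instinct is to protect those nuclei with 4% formaldehyde, but that could cost me the whole measurement. Even routine fixation can leave a lamina mutant without FISH signal while the controls look fine, and copy number is no safeguard. Crosslinks might obstruct denaturation or probe entry, though that is untested.

So I'll begin at 0.1% for both. The volume of 16% stock for 20 mL is 20 × 0.1 / 16, or 0.125 mL. The evidence for that concentration is thin, so each genotype also gets 0.3% and 1%, with half an hour under vacuum at the same temperature.

I'll count how many intact nuclei show any signal, faint clouds included, and settle on a single concentration where both genotypes label frequently and about equally. If mutants remain dark, signal on 3:1 ethanol and acetic acid spreads would tell me the target is still there.

Fragility still needs checking. Controls should retain their familiar pattern, and I'll compare nuclear dimensions before and after hybridization in both genotypes. Only then will I measure volume and edge distance on identically fixed samples, noting detection rates beside them.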